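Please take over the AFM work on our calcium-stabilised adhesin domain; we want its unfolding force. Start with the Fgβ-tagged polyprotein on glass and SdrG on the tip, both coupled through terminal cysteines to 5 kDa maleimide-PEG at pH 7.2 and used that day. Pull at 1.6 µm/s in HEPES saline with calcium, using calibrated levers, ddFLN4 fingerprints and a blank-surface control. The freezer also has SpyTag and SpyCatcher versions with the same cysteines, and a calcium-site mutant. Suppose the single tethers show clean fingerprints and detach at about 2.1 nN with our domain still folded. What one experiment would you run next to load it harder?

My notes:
A detachment at 2.1 nN tells me what the weakest part of the tether withstood. With clean fingerprints and no extra length increment, I know our domain survived that load, but I have only a lower bound, and nothing in the trace names the part that broke.

SdrG letting go of Fgβ is the natural suspect, because this is about its expected strength at this speed. Pulling faster would buy a little force, but only logarithmically, and it would raise the domain's unfolding force too, so their order might never swap. The calcium-site mutant would probably unfold within reach, but it would give me the strength of a different protein. I'll save it for assigning the length increment later.

That points to SpyTag and SpyCatcher, whose isopeptide bond removes the noncovalent handle. Yet those constructs hang from the same cysteines. Maleimide adducts made at pH 7.2 and used that day will be mostly ring-closed thiosuccinimides, which can themselves break at forces in this range or below. The tethers I am scoring could simply be the survivors. If I change only the handle, I risk finding much the same ceiling and wasting tips, since every covalent pull ends by breaking something permanently. Hydrolysing the ring gives a more robust linkage and needs no new protein. The surface attachment chemistry could fail next, so I shouldn't count on unlimited headroom.

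My next experiment will be the Spy pair with the maleimide rings opened on both tip and glass before they meet. I'll couple as before, incubate overnight at about pH 9 in a calcium-containing buffer, then return to HEPES with calcium and pull at 1.6 µm/s. My one precaution is to accept only traces with normal ddFLN4 fingerprints, as a sign that the protein tolerated the treatment. I think this is the best available way past 2.1 nN, though I give it only about even odds of unfolding the domain.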